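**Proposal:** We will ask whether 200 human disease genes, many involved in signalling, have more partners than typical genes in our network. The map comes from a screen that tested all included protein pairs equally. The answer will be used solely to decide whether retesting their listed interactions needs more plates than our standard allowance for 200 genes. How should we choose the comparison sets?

**Review:** The familiar worry, that famous genes collect partners through extra attention, is answered by the uniform screen.

Your list is also functionally lopsided, and a score can be raised by a trait that merely accompanies the one under study. In lysate binding assays, leftover nucleic acids mimic binding, probably by slowing the probe's tumbling. Here, function may well raise partner counts.

That misleads when the excess is attributed to disease itself, a claim requiring controls swapped gene by gene until their functions match. But you are counting plates, and an interaction takes the same space whatever explains it. Draw 1,000 sets of 200 genes uniformly from the network, compare their total interactions with your list's total, and order plates accordingly.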